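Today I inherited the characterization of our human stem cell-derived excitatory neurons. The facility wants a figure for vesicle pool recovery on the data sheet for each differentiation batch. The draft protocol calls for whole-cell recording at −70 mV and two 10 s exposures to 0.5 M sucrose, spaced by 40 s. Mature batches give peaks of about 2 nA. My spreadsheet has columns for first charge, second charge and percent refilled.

A clamped current depends on access resistance as well as on transmitter release, and sucrose can push that resistance up between exposures. It might double, though support for that size is slim and I must check it in these cells. At 2 nA, going from 8 to 16 MΩ uncompensated would cut the second peak by about a fifth despite full replenishment. Charge would probably lose less, but I could still mark down a healthy batch.

I need two more columns, one for the resistance preceding each exposure. I will get each from a −5 mV step placed 100 ms beforehand, dividing its amplitude by the height of the capacitive transient. I will also decide rejection limits in advance and use whatever compensation stays stable.

Wherever current times uncompensated resistance is a sizable share of 70 mV, I will test the effect by transforming current magnitudes to I/(1 − IR/70 mV), then removing the plateau and integrating.

"Percent refilled" will become "relative charge recovery at 40 s". I will rank batches on it only when their amplitudes and resistance increases are comparable.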